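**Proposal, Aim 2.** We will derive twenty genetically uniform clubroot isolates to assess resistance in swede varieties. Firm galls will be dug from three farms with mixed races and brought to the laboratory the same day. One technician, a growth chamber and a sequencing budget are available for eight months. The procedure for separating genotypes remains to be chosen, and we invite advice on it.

**Review.** The open question is what unit should found each line. It is tempting to assume that anything above one individual brings the mixture along. But a population can be diverse overall and nearly uniform within each pocket where it reproduces, if few founders enter each pocket.

A gall is divided into just such pockets, its infected cells, and one genotype probably dominates each. Insisting on individual spores, which typically establish less than 15% of the time, could commit the technician to well over a hundred inoculations.

I recommend founding each isolate on the entire contents of one intact, washed cell. In chamber-grown canola, such isolates are usually nearly pure and establish far more reliably. Neither swede nor galls taken directly from the field have been tested, so begin with a pilot of about ten cells, and propagate each population on susceptible canola as a fallback.

Release cells with cellulase and pectolyase, and reject any that leak or show internal boundaries. Rinse away all free spores, disrupt each cell separately, and apply it to three six-day-old susceptible seedlings. If the method transfers, most pots should form galls, and sequencing at 40× should show about 1% mixed SNP calls or less against a clearly mixed parent. Require that standard of every isolate entering the variety trial.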